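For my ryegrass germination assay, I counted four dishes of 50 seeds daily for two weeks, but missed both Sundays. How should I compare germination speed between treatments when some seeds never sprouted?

Use a time-to-event analysis, which handles both the missed Sundays and the seeds that never sprouted.

1. Record each germination as an interval between the last count before it happened and the count when you saw it. Monday's new seedlings simply get a Saturday to Monday interval, so you needn't estimate Sunday values.

2. Keep ungerminated seeds as right-censored at day 14, meaning their interval runs from 14 to infinity. If you still have them, use a forceps test followed by tetrazolium on the firm ones to separate dead from dormant. Exclude empty seeds, but keep deaths your treatment could have caused.

3. Fit a three-parameter log-logistic curve for each treatment. In R, use drcte, or drc with type = "event". Each row needs the treatment, dish, interval start, interval end and number of newly germinated seeds, plus one final row per dish for those remaining. The fit estimates maximum germination, t50 and a slope reflecting uniformity.

4. Compare t50 as differences or ratios with 95% confidence intervals. Seeds sharing a dish aren't independent, so use standard errors clustered by dish. I'm assuming four dishes per treatment, since one each would allow only a descriptive comparison.

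5. Report final germination alongside t50, and plot the curves over your observed counts to check the fit. This t50 is the time for half the seeds that eventually germinate, so a treatment can look fast even when few sprout. If final percentages differ greatly, also compare the time to a level they all reach, such as 25% of seeds sown.

For a simpler analysis, interpolate t50 for each dish and run an ANOVA on those values. That works well when every dish has reached a plateau. If germination was still climbing at day 14, use the time to a fixed percentage instead. I'd avoid mean germination time, which is biased by both counting gaps and the stopping date.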